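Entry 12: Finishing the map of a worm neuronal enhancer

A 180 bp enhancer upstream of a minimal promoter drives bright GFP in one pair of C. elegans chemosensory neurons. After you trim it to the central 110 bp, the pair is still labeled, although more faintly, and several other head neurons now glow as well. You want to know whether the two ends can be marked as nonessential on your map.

Most people would first cross off the ends and mutate only the core. However, a core that works alone can be silent between mutated flanks, because deletion and substitution create different spacing and junctions. Your extra neurons suggest that the core has broad activity which the intact enhancer controls differently.

Return to the 180 bp element and replace the left end, the right end and both, keeping the length constant. Compare these with matching deletions, scoring target and other neurons separately. Confirm any silence with a second replacement sequence in several independent, marker-positive lines, alongside the intact enhancer.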